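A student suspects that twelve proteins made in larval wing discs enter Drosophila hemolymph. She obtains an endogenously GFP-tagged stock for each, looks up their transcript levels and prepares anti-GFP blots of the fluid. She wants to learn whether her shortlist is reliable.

Bands appear when fusions are secreted, stay tagged and outshine background. Half or more of circulating proteins may go unseen.

Question 1: How can she estimate her own losses?

She should identically blot at least five similarly tagged, known hemolymph proteins, from scarce to abundant. The fraction missed estimates her false-negative rate.

Question 2: If half appear, would six confirmed candidates be disappointing?

No. Twelve genuine candidates would give about 12 × 0.5 = 6, although the others remain unproven.

Question 3: Does strong transcription make an empty lane conclusive?

No. Transcript abundance need not predict detection.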